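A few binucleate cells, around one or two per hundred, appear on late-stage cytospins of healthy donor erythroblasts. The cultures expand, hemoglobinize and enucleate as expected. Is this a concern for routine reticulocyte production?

No, one or two binucleate cells per hundred is unremarkable in late-stage cultures from healthy donors. Occasional failed cytokinesis happens in the final divisions, and cytospins can make dividing or overlapping cells look binucleate. With normal expansion, hemoglobinization and enucleation, carry on as usual. If you leukofilter the harvest, these cells will largely be removed with the other nucleated cells.

Keep a representative slide as your baseline, and look again only if the proportion climbs steadily across batches or enucleation drops.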